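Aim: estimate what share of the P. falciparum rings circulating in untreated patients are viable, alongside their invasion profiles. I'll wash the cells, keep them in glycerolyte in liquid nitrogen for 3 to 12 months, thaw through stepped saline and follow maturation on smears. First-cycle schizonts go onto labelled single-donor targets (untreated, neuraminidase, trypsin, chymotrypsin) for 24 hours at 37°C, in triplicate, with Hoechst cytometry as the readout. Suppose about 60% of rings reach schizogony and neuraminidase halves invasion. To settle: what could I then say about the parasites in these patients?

Let's draw the path from the patient's vein through washing, glycerol, freezing, thawing and culture to the schizont. We want viability at the start, but we score it at the end. A ring that stalls could have been dead in the patient, injured by ice or osmotic stress, or unable to grow in our medium, and the smear can't tell us which.

Could handling explain much of the missing 40%? If every circulating ring were viable and 60% survived the procedure, we'd get exactly our result. We'd also get it if 60% were viable and all survived. Losses of tens of percent are ordinary for thawed clinical isolates, so handling could explain the whole shortfall. Infected cells that lyse on thawing also vanish from our denominator, so 60% isn't even a strict lower bound unless we track recovery.

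Next we ask whether freezing distorts receptor use. That would require survival to favour parasites with particular invasion ligands. But freezing injury depends mainly on parasite stage and the host cell's condition, while the ligands are made afresh in the schizont. Using the first cycle leaves little room for culture adaptation, and expressing invasion relative to untreated targets cancels a general loss of vigour. We might lose a minor clone, but a large shift in profile is unlikely.

So we can say that about 60% of recovered rings matured after cryopreservation, and that about half of their invasion into this donor's cells depends on neuraminidase-sensitive sialic acid. That profile probably represents the patients' parasites reasonably well, though it doesn't imply two separate populations. We cannot say that 40% of circulating rings were nonviable, and in untreated patients true viability is probably well above 60%. To estimate it, we should culture a fresh aliquot within hours of collection, treat its maturation as a minimum, and compare it with the frozen aliquot.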